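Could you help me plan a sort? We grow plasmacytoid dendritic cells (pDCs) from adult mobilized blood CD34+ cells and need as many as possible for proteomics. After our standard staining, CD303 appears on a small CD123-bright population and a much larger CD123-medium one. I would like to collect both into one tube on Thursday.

Pooling them could give you a proteome mostly from other cells. CD123-medium cells can bind CD303 antibody nonspecifically, probably through CD64, despite ordinary Fc blocking, and fluorescence-minus-one controls miss this. Before Thursday, incubate an aliquot with 2.5 µL each of purified human IgG and TruStain FcX in 50 µL for 15 minutes at room temperature, then add antibodies directly. Compare it with your standard stain, because the limited evidence comes from cord blood. If only the bright cells keep CD303, sort those alone. Otherwise, check CLEC4C mRNA before pooling.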